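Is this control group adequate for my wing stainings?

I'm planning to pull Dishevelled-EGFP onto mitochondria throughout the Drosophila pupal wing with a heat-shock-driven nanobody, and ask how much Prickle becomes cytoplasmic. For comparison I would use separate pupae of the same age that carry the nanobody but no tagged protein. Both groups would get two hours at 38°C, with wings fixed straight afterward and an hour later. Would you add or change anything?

The usual shortcut is to use untagged cells beside a clone as controls, and its flaw is that those cells can respond. Sequestering tagged Dishevelled in a clone releases Prickle in untagged cells on the distal side, which shrinks the apparent difference. An untagged copy within the targeted cells doesn't prevent release either.

Your controls, though, are separate animals with no tagged protein. They contain no targeted cells from which an effect could spread. Heat and nanobody alone leave the polarity proteins in place, and matching both treatments lets you attribute a difference to trapping Dishevelled-EGFP under those conditions. Your immediate fixation also catches the early release.

Shock the two groups side by side, stain them together and image with identical settings. Confirm that the EGFP has left the junctions in the experimental wings. Measure cytoplasmic Prickle in a fixed-size circle that avoids membranes, average per wing, and compare the groups at each time. Go ahead with the control pupae you have chosen.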